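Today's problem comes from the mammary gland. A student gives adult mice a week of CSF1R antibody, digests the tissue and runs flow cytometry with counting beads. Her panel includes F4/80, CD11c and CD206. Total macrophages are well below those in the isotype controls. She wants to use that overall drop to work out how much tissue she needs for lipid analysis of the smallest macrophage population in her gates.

A total like hers arises by adding populations together, so the biggest one largely decides it. Her smallest population could vanish or remain intact with little effect on that sum.

Nor can developmental genetics fill the gap. Both main macrophage subsets of the submandibular gland require CSF1R to form. Yet after brief blockade in adults, the CD11c+ cells are largely lost, while the CD206+ cells persist in some laboratories and decline steeply in others. The reason hasn't been tested, and mammary tissue needs its own check.

She should go back to her bead counts and calculate cells per gland for every subset. Treated divided by isotype gives the fraction retained. She should avoid percentages, which rise whenever neighbouring populations disappear, and confirm the losses in sections stained for IBA1 and CD206.

Then she multiplies her untreated sorted yield by that fraction. The cells required, times a safety factor, divided by this product and rounded up, gives the mice per sample. Until those counts are ready, she should budget on keeping only 5–20% of any subset.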